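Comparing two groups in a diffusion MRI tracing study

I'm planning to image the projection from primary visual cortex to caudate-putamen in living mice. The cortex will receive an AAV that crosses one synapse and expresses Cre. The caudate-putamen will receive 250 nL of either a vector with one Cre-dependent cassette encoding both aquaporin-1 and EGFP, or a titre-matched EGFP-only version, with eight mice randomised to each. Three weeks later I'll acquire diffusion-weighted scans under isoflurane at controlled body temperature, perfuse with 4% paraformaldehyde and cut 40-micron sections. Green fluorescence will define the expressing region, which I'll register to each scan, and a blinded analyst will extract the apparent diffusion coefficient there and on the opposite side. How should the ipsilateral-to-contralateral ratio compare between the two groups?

Aquaporin-1 is a water channel that lets water cross cell membranes more freely, raising the apparent diffusion coefficient when diffusion times are long enough for membranes to restrict movement, typically tens of milliseconds or more. Your two-vector design confines it to caudate-putamen cells that receive Cre from visual cortex. EGFP alone has no comparable effect on permeability.

Using fluorescence to define the region would mislead if green cells often lacked the channel. Here both proteins come from one cassette, switched on by the same recombination event, and three weeks allows both to accumulate. Their levels and positions within a cell may differ, but that hardly matters at the scale of an MRI voxel, so EGFP is a suitable regional marker.

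**The ipsilateral-to-contralateral ratio should therefore be higher in the aquaporin-1 group.** Expect it to exceed 1 in those mice and stay near 1 in the EGFP controls, which share the injection and viral load. The rise will probably be modest, depending on the fraction of cells expressing and your diffusion time.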